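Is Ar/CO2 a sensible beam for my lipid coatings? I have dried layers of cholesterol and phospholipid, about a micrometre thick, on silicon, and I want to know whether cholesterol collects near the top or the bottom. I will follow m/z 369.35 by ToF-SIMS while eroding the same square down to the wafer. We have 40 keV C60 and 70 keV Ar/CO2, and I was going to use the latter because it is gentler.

Yes, use Ar/CO2. Choosing for gentleness can cost you signal in a single, low-dose, positive-mode scan of dried brain. Little damage builds up there, and C60 can give more cholesterol counts even though it fragments more.

You are eroding all the way to the wafer, however, so each layer you measure has been exposed to earlier impacts. Keeping that accumulated damage low is a sound reason to choose gas clusters, and C60's single-pass advantage cannot be assumed to apply. Run the profile as planned and plot m/z 369.35 against dose.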